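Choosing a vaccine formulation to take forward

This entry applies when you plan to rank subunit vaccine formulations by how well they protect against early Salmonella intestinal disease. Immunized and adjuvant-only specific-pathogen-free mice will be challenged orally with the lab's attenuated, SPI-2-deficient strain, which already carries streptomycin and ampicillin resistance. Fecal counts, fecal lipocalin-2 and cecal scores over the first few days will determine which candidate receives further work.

1. Choose ampicillin as the pretreatment. The ranking depends on unprotected mice developing colitis. Following streptomycin, a SPI-2 mutant can grow abundantly with so little inflammation that good and poor vaccines look alike. Ampicillin brings day-one lipocalin-2 about a hundred times higher, strengthens cecal pathology and keeps colonization more even through day four.

2. Confirm that you have the resistant stock. Drug lingering in the gut may hold back a susceptible isolate.

3. Draw all groups from one colony and spread littermates among them. The day-one difference between the antibiotics depends on resident bacteria. It could come from the total number left alive or from the particular types that remain, and the types are the better bet.

4. Gavage each mouse once with 20 mg ampicillin sodium salt in 50 µL sterile water. Treat every group alike, since unequal pretreatment could masquerade as protection.

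5. Collect feces for lipocalin-2 immediately before challenge. This reveals any animal that was already inflamed.

6. Challenge 24 hours after the antibiotic. An oral inoculum of 5 × 10^7 CFU works for this purpose.

7. Measure CFU and lipocalin-2 on day one, because counts alone cannot demonstrate disease. Adjuvant-only mice should shed roughly 10^9 CFU/g and reach approximately 10,000 ng/g lipocalin-2, against a working inflammation cutoff of 200 ng/g. Check those expectations in your own controls, as local flora and strain background could alter the magnitude.

8. If you intend to score beyond day four, first follow a handful of unvaccinated mice to that date. Late protection can be assessed only if their inflammation is still present.

9. Inspect the controls before ranking candidates. If they are colonized but uninflamed, withhold judgment and review the pretreatment. If they have clear colitis, advance the formulation that most consistently lowers lipocalin-2 and cecal scores.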